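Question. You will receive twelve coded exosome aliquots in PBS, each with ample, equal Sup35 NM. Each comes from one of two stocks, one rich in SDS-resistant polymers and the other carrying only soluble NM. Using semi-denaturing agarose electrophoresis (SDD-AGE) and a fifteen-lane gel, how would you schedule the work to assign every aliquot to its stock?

Model answer. Underloading might produce false negatives, but every aliquot contains ample NM.

The plan does sort samples using a method that sees some forms better than others. That causes errors when the deciding difference lies in a poorly detected form. An antibody to the enzyme PTEN, for instance, underreports one kind of oxidation, probably because its binding site becomes hidden. SDD-AGE can similarly make exosomes look alike despite different amounts of small oligomers.

Such oligomers may well be present here, but they cannot change an assignment. There are only two possible sources, and these differ in the very polymers that SDD-AGE displays.

One run is sufficient. Load all twelve unboiled samples, with a reference from each stock, then transfer and probe for NM. Assign lanes with a high-molecular-weight smear to the polymer-rich stock, and those without it to the soluble stock.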